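Choosing a laser power is meant to give a well-exposed image without wasting light. Measurements on purified proteins suggest that fluorescent StayGold monomers need less power than mNeonGreen. In young zebrafish embryos, however, they are only as bright or dimmer, for reasons unknown, so the calculated setting underexposes them.

The general difficulty is that a calibration brings along the properties of whatever was measured. If the new subject gives less signal, we allow too little exposure.

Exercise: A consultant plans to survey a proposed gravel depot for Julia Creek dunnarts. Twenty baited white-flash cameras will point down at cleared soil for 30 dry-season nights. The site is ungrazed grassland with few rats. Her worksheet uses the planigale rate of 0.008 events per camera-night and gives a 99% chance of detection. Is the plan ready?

Solution: The worksheet measures one subject and predicts another. Planigales correspond to the purified protein, dunnarts to the protein in the embryo, and camera-nights to laser power. One difference matters: a dim image is obvious, whereas an inadequate survey looks just like a vacant site. The check must therefore be made where dunnarts are known to live.

Cameras that readily record planigales can detect this dunnart only about a tenth as often per night as box traps, possibly because it avoids the flash or bare ground. Use rough rates of p = 0.0005 for cameras and 0.005 for boxes. With n = 600, P = 1 − (1 − p)^n gives 26% and 95%, so the plan is not ready.

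Since other surveys give mixed results, she should alternate both methods on occupied grids and recalculate. She should provisionally budget about 900 box-trap-nights across several sessions, and report P with any non-detection.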